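A near-zero timing score seems to say that a neuron ignores rhythmic stimulation. Yet the cell may fire faithfully at two opposite points in each cycle, which cancel when averaged. Plotting the individual spike times against the cycle reveals both peaks.

Standard anatomical measurements similarly make much of the male and female fly brain seem alike. The strongly enlarged male regions don't follow the traditional boundaries, so they are measured together with unremarkable tissue. In both cases, combining things too early conceals a strong pattern.

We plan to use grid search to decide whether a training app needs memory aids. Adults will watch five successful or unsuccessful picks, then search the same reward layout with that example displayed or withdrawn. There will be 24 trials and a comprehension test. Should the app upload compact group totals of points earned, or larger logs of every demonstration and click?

Group totals merge users irreversibly, and a pronounced change among a few then reads as a slight change throughout. Points would stand in for the timing score, though here by dilution, without cancellation. You could conclude that everybody needs reminding when much of the loss comes from people who remember every square.

Withdrawing the example can make a minority repeat it exactly, failures included, despite good comprehension scores. Take the logs, which let you identify them.

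1. Count each user's omitted hits and repeated misses separately.
2. Mark complete copies, except after all-hit examples, and complete avoidance, except after no-hit examples.
3. Classify users showing either pattern on at least half their eligible trials, and try other cutoffs.
4. Compare conditions with and without habitual copiers before blaming memory.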